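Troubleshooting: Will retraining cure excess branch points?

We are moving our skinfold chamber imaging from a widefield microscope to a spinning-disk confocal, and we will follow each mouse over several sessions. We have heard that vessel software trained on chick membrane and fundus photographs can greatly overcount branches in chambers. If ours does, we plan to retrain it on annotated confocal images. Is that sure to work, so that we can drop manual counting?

Try retraining first if false junctions dominate, but keep counting by hand, because success is not assured. Unfamiliarity with chamber images is only one possible source of the errors. Fluorescence contrast or stitching could also be responsible, and different counting rules could explain part of the gap.

The excess of up to about tenfold is known for IKOSA CAM v3.2.0, without extra training, in untreated C57BL/6J chambers, so check your own setup. Fix a rule for capillaries and have one person trace, skeletonize and count the same regions as the software. Cover every group and session, including the most densely branched images. Compare branches separately from length, since similar lengths and tidy overlays can accompany very different counts. Then examine the widest vessels first, tallying junctions inside lumens, duplicates, artifacts and misses.

After any retraining, repeat the whole check on fresh images that the model has never seen. Report your one rater's counts until the software stays close to them throughout that check.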